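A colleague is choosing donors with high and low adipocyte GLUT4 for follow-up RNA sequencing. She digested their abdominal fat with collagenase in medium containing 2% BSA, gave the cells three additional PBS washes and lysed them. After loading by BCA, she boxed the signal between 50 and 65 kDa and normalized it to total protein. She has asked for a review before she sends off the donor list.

A list sent now could put donors in the wrong groups. Albumin can remain after those additional washes, and it distorts both parts of her ratio. It inflates total protein, so a lane that is one-third albumin understates expression by a third. It can also attract antibody at 60–65 kDa, inside the box meant for GLUT4 at roughly 54 kDa. She cannot assume these errors cancel.

The best repair is to isolate fresh cells with no BSA in any solution, starting with the digest, and lyse them directly. Cell recovery seems to hold up, though this is little tested. She should confirm it on a specimen divided between the two recipes.

If new tissue is unobtainable, she should probe the existing membranes for BSA and exclude any band that follows it. She can then normalize the true GLUT4 band to a validated cellular protein, with actin the best-supported candidate. Switching to actin does nothing about the false band, so donors whose two bands cannot be separated should stay unclassified.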